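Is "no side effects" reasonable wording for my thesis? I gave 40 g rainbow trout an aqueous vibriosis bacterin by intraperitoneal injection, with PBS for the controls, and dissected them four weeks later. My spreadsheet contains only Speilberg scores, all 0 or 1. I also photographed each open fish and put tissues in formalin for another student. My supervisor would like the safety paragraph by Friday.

Your data support something narrower: "Adhesions were absent or minimal at four weeks. Pigmentation, fluid accumulation and microscopic lesions were not separately assessed."

Pigment counts toward a Speilberg score only at 5 or 6. In rainbow trout it can form with no adhesions at all, and leaving out oil does not prevent it. Your zeros could therefore include pigmented fish.

Go back to the photographs, ideally with the labels hidden. Rate pigment and adhesions independently (0 none, 1 single, 2 moderate, 3 extensive), concentrating on the fat below the needle entry. Mark fish as unassessable if that fat is hidden. Compare each score with the PBS group by a rank test, since injection alone can produce spots, and report affected/examined counts. Note visible fluid, although it may have drained before you took the picture.

Then borrow those tissues, including controls, for hematoxylin and eosin and for martius scarlet blue, which turns fibrin red. No gross score reveals such deposits.

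The time course is poorly established, so next time sample both early and late, and record distension before dissection.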